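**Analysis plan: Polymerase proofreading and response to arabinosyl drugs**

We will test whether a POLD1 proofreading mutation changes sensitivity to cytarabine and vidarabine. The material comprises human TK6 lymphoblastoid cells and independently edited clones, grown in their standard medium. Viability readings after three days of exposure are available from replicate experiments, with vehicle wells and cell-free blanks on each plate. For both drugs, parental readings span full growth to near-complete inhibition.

These readings arise when a nucleoside enters a cell, is phosphorylated and interferes with DNA synthesis. A comparison of genotypes is therefore informative only if the cells activate the drug. That requirement fails in unmodified budding yeast on defined medium lacking thiamine, adenine, uracil and leucine, where uptake suffices but the first phosphorylation is poor. Adding human ADK and DCK solves the problem there.

Our cells are human, possess those kinases natively and give a full parental response to both compounds. We will accordingly use a conventional dose-response analysis, with no further engineering or change of medium.

We will subtract blanks and express each reading relative to the same clone's vehicle wells. For each drug, clone and experiment, we will fit a four-parameter logistic curve and estimate the IC50. We will compare log IC50 values between genotypes, accounting for clone and experimental day, and report mutant-to-parent ratios with 95% confidence intervals. A consistently lower IC50 across independent clones will be read as increased sensitivity.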